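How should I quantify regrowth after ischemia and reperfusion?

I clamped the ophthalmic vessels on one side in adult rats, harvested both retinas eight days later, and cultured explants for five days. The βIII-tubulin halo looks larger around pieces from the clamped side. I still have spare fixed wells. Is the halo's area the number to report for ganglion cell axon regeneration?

Area alone cannot show that. Ischemia makes more astrocytes and Müller cells move out of the tissue, and because some express βIII-tubulin, the halo can expand while axon growth stays the same. Stain your spare wells for GFAP together with tubulin. With the samples blinded, draw a boundary 200 µm outside each explant and count only the thin, continuous, tubulin-positive fibers that cross it and lack GFAP. Use confocal sections to recognize axons lying on top of glia. Compare those counts between the two eyes of each rat.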